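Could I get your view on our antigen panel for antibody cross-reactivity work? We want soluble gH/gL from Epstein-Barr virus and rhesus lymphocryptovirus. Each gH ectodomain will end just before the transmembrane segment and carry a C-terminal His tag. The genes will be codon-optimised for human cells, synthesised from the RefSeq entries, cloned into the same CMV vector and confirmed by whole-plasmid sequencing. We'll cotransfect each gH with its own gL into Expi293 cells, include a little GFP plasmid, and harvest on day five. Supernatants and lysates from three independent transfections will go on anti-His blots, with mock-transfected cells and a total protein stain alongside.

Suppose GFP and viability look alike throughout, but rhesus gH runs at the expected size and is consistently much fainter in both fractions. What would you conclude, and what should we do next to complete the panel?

You could conclude that this rhesus pair yields less protein, but not yet that rhesus gH is inherently difficult to express. Similar GFP and viability argue against poor delivery or toxicity, and the total protein stain covers loading. The shared vector and codon optimisation make a transcription or translation problem less likely. A simple secretion block should leave a strong lysate band, so faintness in both fractions better fits degradation of protein that fails to fold or assemble. Selective tag loss is possible, though nothing particularly points to it.

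However, you have changed gL as well as gH between the two samples, and your blot cannot see gL. Because gH relies on it for folding and export, a defective rhesus gL could give exactly this faint, full-length band. The source sequences also deserve unequal confidence, since the rhesus virus has been sequenced far less often than EBV. Whole-plasmid sequencing proves that you received what you ordered, but would faithfully confirm a database error or misannotated start. The expected size argues against a gross error in gH and says nothing about gL. That makes gL my first suspect, although far from a certain one, and changing tags or scaling up would leave such a fault in place.

Next, align both rhesus proteins with their EBV counterparts and any independent rhesus isolates, looking especially at gL for an odd signal peptide, missing conserved cysteines or an abruptly divergent stretch. Alongside that, transfect each gH with each gL using your existing plasmids. If EBV gL rescues rhesus gH and rhesus gL depresses EBV gH, rebuild rhesus gL from independently verified viral sequence. If the weakness follows gH, direct that verification there. Use a rescued mixed pair only for diagnosis, because its EBV gL could make an EBV-specific antibody look cross-reactive.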